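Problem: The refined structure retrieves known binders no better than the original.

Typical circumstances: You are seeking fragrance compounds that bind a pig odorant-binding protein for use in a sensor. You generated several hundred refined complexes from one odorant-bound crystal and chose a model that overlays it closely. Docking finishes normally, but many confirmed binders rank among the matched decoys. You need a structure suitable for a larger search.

The usual remedy is to tighten the pose-matching criteria, but agreement with the crystal ligand does not reliably predict screening quality. Refinement tailors the cavity to one chemical family and can shut others out. A rejected complex with a reversed odorant may have left a more useful cavity.

Fix: Return to the unfiltered output and take roughly 25 leaders on normalized docking and protein-quality scores, weighted equally. Convert each into an interaction fingerprint listing contact types by residue. Group them hierarchically using Jaccard distance (1 − intersection/union), trying 0.6 as the threshold. Every group contributes its best-scoring model, however odd the pose and even if it has no companions.

Run binders and decoys against these models and the unrefined crystal, taking the best of three dockings. At the top 1%, 5% and 10%, divide the fraction of each odorant family recovered by the fraction of the library taken. Adopt the structure that covers your target families, which may still be the crystal.

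Caution: This advice derives from a few GPCRs, and odd poses can also screen badly. Confirm with binders excluded from selection.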